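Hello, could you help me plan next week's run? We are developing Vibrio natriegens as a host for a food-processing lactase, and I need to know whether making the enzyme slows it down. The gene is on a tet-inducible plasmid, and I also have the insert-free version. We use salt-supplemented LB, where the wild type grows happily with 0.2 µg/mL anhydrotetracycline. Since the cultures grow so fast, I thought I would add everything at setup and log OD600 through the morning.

The main change I would make is to let the cells grow before you induce them. In E. coli, anhydrotetracycline given at setup can impair a strain carrying an insert-free tet plasmid even though the wild type is unaffected. If your host behaves similarly, you could blame the lactase unfairly, or lose its effect against a sick control. Waiting until OD600 0.5 can avoid this in E. coli, but I cannot promise that for Vibrio.

Spend the first day on the insert-free strain. Start it at 0.05, divide it at 0.5, and give the halves your usual dose or solvent. Matching curves mean you can proceed. If they diverge, try a later addition or a smaller dose, making sure that lactase is still produced under those conditions.

On the second day, run both strains that way with at least three independent cultures each. Choose the endpoint beforehand from your pilot curves. Calculate doublings as log2(endpoint OD / OD at the split), then take induced minus solvent. A more negative difference with lactase indicates inhibition.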